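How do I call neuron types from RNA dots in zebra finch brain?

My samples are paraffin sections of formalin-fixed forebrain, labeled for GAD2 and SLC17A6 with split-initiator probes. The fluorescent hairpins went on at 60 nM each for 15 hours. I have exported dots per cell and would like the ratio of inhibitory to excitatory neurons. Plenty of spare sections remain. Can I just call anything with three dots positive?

What stands out is 60 nM for 15 hours. In paraffin sections, that combination can create nonspecific dots and push negative neurons past your cutoff. Cutting the time also weakens genuine dots, so restain for 15 hours with each hairpin at 6 nM (1 µL of 3 µM stock per 500 µL). Only one lab's optimization supports this, so include 20 and 60 nM on serial sections, omitting probes from a duplicate at every level. Take the most dilute mix that still reveals known positive neurons, and then choose cutoffs.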